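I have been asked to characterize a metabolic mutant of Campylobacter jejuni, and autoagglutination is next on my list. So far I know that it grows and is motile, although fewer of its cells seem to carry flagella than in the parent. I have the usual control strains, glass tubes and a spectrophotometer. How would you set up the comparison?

Your most important choice is the liquid. Use Mueller-Hinton (MH) broth containing 0.002% Tween-20, because a mutant that retains some flagella can be indistinguishable from its parent in standard PBS or broth alone.

Take overnight plate growth of the parent, an aflagellate control and preferably three independent mutant clones. For each, fill three tubes with 5 mL of suspension in MH broth at OD600 1.0, including 10 µL of 1% Tween-20. Measure the top 1 mL immediately, leave the tubes still on the bench, and measure the top 1 mL at 24 hours. Percent autoagglutination is 100 × (first OD − later OD) / first OD. Read at 48 hours too, but base your comparison on the earlier value, as slow clumpers can catch up.

These conditions may not suit every mutant. Try PBS and unsupplemented broth in parallel, then repeat under fixed conditions and report everything you tried. Support your conclusion with complementation, flagellar counts and swimming in 0.4% MH agar.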